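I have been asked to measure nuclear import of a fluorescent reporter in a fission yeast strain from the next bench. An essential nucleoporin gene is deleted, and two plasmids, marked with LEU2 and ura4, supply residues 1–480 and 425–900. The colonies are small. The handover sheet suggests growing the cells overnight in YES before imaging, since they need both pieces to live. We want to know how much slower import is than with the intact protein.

Survival only demands a working nucleoporin. The shared coding stretch could recombine into an intact gene, freeing cells to drop a plasmid and outgrow the rest. One night in YES might make import look misleadingly normal. I will use EMM without leucine and uracil for every plate and culture, including the last overnight, and treat a doubly marked intact control identically. Recombinants could keep both markers, and I don't know the risk in this species, so I will immunoblot each imaged culture for both pieces and reject any showing full-length protein.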